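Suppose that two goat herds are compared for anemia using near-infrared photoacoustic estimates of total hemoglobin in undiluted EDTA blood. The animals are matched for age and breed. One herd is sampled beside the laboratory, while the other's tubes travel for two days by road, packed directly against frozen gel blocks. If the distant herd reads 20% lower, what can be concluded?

Model answer: The groups differ in handling that could break the particles containing the absorber. Such breakage can change a dense sample's optical response without changing its composition, perhaps through a loss of scattering.

Contact with frozen blocks may lyse some of the transported red cells. If goat blood responds as human blood does, healthy animals could be labeled anemic, so the difference alone establishes nothing about the herds.

In concentrated human blood, roughly 20% lysis gives this size of decline with total hemoglobin unchanged, because the estimate follows intact cells. Without a baseline, it cannot separate lysis from a low starting hematocrit. Assay total hemoglobin chemically in well-mixed samples from both herds, and spin portions to measure free hemoglobin. Equal totals with red plasma in the transported tubes would implicate handling, whereas lower totals would support a real difference.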